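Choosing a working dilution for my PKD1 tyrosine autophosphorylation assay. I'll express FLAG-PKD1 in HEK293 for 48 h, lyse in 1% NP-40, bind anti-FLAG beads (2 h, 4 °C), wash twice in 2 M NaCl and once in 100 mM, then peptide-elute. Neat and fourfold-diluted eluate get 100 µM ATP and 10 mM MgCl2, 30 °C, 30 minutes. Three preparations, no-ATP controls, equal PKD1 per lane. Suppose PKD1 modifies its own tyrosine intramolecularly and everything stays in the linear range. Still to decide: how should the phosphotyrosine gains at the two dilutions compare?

I start with what each molecule experiences. If PKD1 phosphorylates its own tyrosine intramolecularly, its chance of doing so in 30 minutes doesn't depend on how many neighbours it has. ATP and magnesium are the same in both reactions, and 100 µM ATP should greatly exceed the enzyme concentration. The diluted tube therefore makes a quarter as much phosphotyrosine per microlitre, but the same amount per PKD1 molecule. Equal PKD1 loading removes the fourfold difference.

Could a co-purifying tyrosine kinase disturb that? Its contribution per PKD1 would fall on dilution, by up to roughly fourfold if the two proteins meet freely in solution. It would have to supply a substantial share of the signal to matter, though, and two 2 M NaCl washes followed by peptide elution should remove most loosely associated enzyme. I see no reason to expect it to dominate. A tightly bound kinase could mimic an intramolecular reaction, so I would want a kinase-dead preparation before using this result as proof of mechanism, but that doesn't alter the prediction.

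I also wonder whether dilution changes anything besides concentration. Dilute protein can stick to tubes, and diluting into a different buffer would change the salt and detergent. Loading by measured PKD1 corrects for simple losses, and diluting in elution buffer in low-binding tubes should keep the remaining differences small.

So I expect the two phosphotyrosine gains to be about equal, a diluted-to-neat ratio near one, after subtracting each matched no-ATP signal and normalising to PKD1. A purely intermolecular reaction would instead give a ratio near one quarter. Either dilution should work, and I would choose on convenience, remembering that the diluted reaction needs four times the volume per lane. Neat eluate is the easier choice if well capacity is limiting.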